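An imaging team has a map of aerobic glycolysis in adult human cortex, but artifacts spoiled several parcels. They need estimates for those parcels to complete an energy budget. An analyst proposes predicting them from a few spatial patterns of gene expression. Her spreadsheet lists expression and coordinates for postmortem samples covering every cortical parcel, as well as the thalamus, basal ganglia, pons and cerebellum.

1. Why do the thalamic, basal ganglia, pontine and cerebellar rows matter?

Their strong contrasts can define positional axes that are faint within cortex, potentially improving cortical glycolysis estimates. Removing them first forfeits that help.

2. How should she obtain the missing values?

She should fit partial least squares between expression and standardized (|x|, y, z) using all rows, then map only cortical scores to parcels. Regressing glycolysis on those scores in intact parcels gives her prediction equation.

3. Is better accuracy guaranteed?

No, the evidence is thin. She should compare whole-brain and cortex-only versions on withheld blocks of intact parcels.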